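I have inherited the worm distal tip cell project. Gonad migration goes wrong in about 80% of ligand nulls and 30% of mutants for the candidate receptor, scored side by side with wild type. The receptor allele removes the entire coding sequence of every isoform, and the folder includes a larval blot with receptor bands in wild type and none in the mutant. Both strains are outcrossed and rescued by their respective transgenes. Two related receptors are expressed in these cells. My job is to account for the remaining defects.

I will build double mutants between this receptor allele and each of the two relatives. A mild receptor phenotype can mislead when the supposed null still makes protein, as can happen with a promoter deletion or a frameshift that spares an isoform. In that case I would need a better allele first. Here there is no coding sequence left to translate, and the larval blot agrees. Another knockout would tell me nothing new, so looking for a second receptor is the right move.

First, I will obtain null alleles of both relatives, preferably complete coding deletions, and outcross them to our wild type. I will look up their map positions, because close linkage would mean screening for recombinants.

Second, I will cross each to our receptor mutant and identify double homozygotes by PCR. If a combination is sterile or lethal, I will keep it balanced and score homozygous offspring if they develop far enough, remembering that they may carry maternal product.

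Third, I will grow wild type, all the singles, both doubles and the ligand null at one temperature. I will score them at late L4 with the genotypes hidden, recording the frequency and severity of migration errors separately for anterior and posterior arms. A fluorescent distal tip cell marker will provide a check on my DIC calls.

Fourth, I will compare each double with its singles and with the ligand null. A double that approaches the ligand null would fit two receptors sharing the job. I will then remove the ligand from that double, expecting no further worsening if both act in its pathway. If neither double closes the gap, I will try the triple receptor mutant.

Finally, I will confirm any enhancement by restoring the second gene. These crosses can support a shared pathway, but a claim of binding will need biochemistry.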